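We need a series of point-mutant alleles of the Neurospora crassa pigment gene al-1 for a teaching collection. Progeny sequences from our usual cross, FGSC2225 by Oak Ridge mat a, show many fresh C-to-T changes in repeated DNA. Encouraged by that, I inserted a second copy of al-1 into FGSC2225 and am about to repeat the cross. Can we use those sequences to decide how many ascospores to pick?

Most people would size the screen from the cross's overall mutation frequency, but yours probably reflects Oak Ridge almost entirely. FGSC2225, or Mauriceville, is a natural rid mutant with little repeat-induced point mutation (RIP). The process occurs while the parental nuclei are still separate, and a proficient partner does not make up for this strain's defect. Move the duplication before picking spores.

1. Split your existing mutations by parent using nearby polymorphisms. A proficient genome should gain on the order of a hundred per ascus, chiefly clustered transitions in repeats. Expect about five from Mauriceville.
2. Once Oak Ridge passes that check and its rid sequence is confirmed, rebuild the duplication there.
3. Alternatively, cross your transformant to Oak Ridge, select progeny carrying both the duplication and functional rid, and cross those again.
4. Score a small batch for pale colonies, confirm by sequencing, and divide the number of alleles wanted by that mutant fraction to size the screen.

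Poor RIP of constructs in Mauriceville is inferred from its native repeats. A small parallel cross of your present transformant would test it.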